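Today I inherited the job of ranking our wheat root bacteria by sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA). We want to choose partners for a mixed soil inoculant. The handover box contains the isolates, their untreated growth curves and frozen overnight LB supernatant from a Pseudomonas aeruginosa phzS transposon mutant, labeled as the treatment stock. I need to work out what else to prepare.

The stock's label rests on a genotype, with no chemical measurement behind it. Blocking PhzS need not leave 5MPCA in the supernatant, so I could end up ranking tolerance to unrelated Pseudomonas products. Labs disagree here, and I will check every stock for m/z 239.0815 by positive-mode LC-MS.

I need a better producer: E. coli K-12 with constitutive phzA-G, phzM and phzS frameshifted at nucleotide 998 on a low- to medium-copy plasmid. I will keep that damaged gene, since leaving it out is untested.

I will shake overnight LB cultures at 30 °C, then spin and filter them. Selection preserves yield, but I must first see which isolates tolerate the antibiotic. Empty-vector, phzA-G-only and complete-pathway filtrates will get matching carryover.

Reduction boosts activity, so everything receives 5 mM dithiothreitol at the last moment, once I have titrated it alone against each isolate. I will dilute twofold from full strength and aerate well. My ranking will describe sensitivity to 5MPCA together with its red derivatives.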